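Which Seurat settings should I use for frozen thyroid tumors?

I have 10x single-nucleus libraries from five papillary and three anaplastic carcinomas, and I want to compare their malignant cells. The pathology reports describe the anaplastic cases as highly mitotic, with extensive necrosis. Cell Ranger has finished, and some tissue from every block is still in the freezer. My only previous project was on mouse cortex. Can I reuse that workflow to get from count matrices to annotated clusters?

Nuclear preparations carry along some cytoplasmic material, and tissue that was dying before surgery can yield profiles rich in mitochondrial RNA even when RNA quality is good. These can include much of the malignant compartment. A cortex workflow probably cuts at 5% mitochondrial counts, which could remove over half of an anaplastic sample. That is the setting to change.

1. Measure each block's RNA integrity, preferably requiring a RIN of 7 or more, and save adjacent sections.
2. Correct ambient RNA and remove doublets. Start with minimums of 500 UMIs and 300 genes, adjusting per library.
3. Calculate 100 × mitochondrial UMIs / total UMIs, and keep nuclei up to about 50%. Record what 5%, 10% and 20% would cost each sample.
4. Normalize with SCTransform, regressing out that percentage, and cluster.
5. If a mitochondria-rich cluster persists, give it its own label and subcluster it. Check lineage, proliferation and inferred copy number. Look here first whenever a tumor seems to lack cancer cells.
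6. Seek evidence of death in the tissue. Good RIN and counts help, but cleaved caspase-3 staining or a sharply bounded high-mitochondrial region in spatial transcriptomics is more convincing, because isolation cannot have caused either.
7. Retain supported populations and drop low-complexity clusters with no identity. Run your comparison both including and excluding the mitochondria-rich nuclei.

The 50% figure is a working precedent with limited validation. Stay strict where tissue is non-necrotic or the signal follows poor preparation.

Also inspect the data before integrating, since malignant and even immune cells can differ by patient. To test this, run a two-patient pool beside a library from one of those patients and assign nuclei by genotype. If they group by patient rather than library, skip integration. Recheck for samples processed in separate runs.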